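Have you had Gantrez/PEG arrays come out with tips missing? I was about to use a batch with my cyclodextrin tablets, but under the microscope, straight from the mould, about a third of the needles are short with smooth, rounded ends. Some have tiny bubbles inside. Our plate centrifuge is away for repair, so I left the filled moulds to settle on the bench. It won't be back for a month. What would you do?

Short, rounded needles with bubbles mean trapped air stopped the gel reaching the tips. The blend is too viscous to fill by settling, so I'd recast using pressure or vacuum. Keep this batch for swelling or tablet dissolution trials, as it would give unreliable permeation data.

Degas the blend first, for example in a tube centrifuge at about 3,000 g for 10 minutes, then use whichever you can get:

- A pressure vessel is my first choice. Give filled moulds 3 to 4 bar for 15 minutes, which fills the tips without foaming.
- A vacuum desiccator also works. Add a thin layer of gel, run three cycles of about five minutes, venting slowly, then top up. Ease off if it froths.
- An ordinary centrifuge with swinging buckets suits small moulds. Seat them on flat supports in 50 mL tubes and match your usual g force and time.

Dry for about 48 hours at room temperature and crosslink as usual. Try a few moulds first, checking them under the microscope while wet, when you can still repeat the filling step. After demoulding, compare centre and edge needle heights with a good batch.

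If the same positions keep failing, soak the moulds in warm water to clear dried polymer. If failures stay scattered, borrow a neighbour's plate centrifuge.

Separately, tablets rich in HP-β-cyclodextrin can make even well-formed Gantrez/PEG needles shed tips in skin, at least in blends containing carbonate. Try a few good arrays with your tablets for the full wear time, then inspect both needles and skin. If they lose tips with your tablets but not with glucose ones, switch to PVA/PVP crosslinked with citric acid.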